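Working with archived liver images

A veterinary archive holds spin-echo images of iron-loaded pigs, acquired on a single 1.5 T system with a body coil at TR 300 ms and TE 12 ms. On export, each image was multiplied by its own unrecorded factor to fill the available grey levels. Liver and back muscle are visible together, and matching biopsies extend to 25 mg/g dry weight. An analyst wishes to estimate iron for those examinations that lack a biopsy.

MR intensity has arbitrary units, and a factor applied to a whole image multiplies liver and muscle alike. Their ratio cancels that factor, at the price of taking on the muscle's variability. The price can outweigh the benefit when short-TR images of moderately loaded livers already share one scale. These files, however, were scaled individually. Their raw liver values cannot be compared, and the standard muscle reference is appropriate.

On a central slice, the analyst averages a patch of liver about 10 mm square, clear of vessels and artifacts, and a similar patch of paraspinal muscle. Dividing the first mean by the second gives Q. The biopsied examinations then supply the calibration ln(iron) = a + b × Q, whose slope should be negative. Where pigs contribute several examinations, a mixed model should include a random animal effect and allow residual variance to depend on Q.

The missing values are calculated as exp(a + b × Q). Their likely error is judged by withholding entire pigs and plotting percentage differences between prediction and biopsy.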